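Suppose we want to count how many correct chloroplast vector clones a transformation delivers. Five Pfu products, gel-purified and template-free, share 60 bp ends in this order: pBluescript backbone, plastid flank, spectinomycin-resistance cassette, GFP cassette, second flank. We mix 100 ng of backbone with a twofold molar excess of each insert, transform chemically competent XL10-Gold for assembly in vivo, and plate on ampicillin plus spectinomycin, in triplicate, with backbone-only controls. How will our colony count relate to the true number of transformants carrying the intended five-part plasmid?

I start with roughly 50 fmol of backbone and 100 fmol of each insert. Only a tiny fraction will enter cells and be joined, since one cell needs all five pieces. XL10-Gold lacks functional RecA, but joining through short homologous ends does not require it. Poor uptake and degradation will lower the yield, but they lower the colony count and the true number together.

Next I ask what else could survive. There is no template plasmid to carry through. A reclosed backbone lacks spectinomycin resistance, and the resistance cassette cannot replicate alone. To link those two by homology, the cell needs the first flank on one side, and both GFP and the second flank on the other. Omitting a piece therefore requires an illegitimate junction, which should be much rarer than annealing of matching 60 bp ends. Repeated promoters or terminators could offer a shortcut, so I would check the sequence, but nothing described suggests one. Spontaneous spectinomycin resistance would have to coincide with backbone closure, and the backbone-only plates cover that.

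A correctly assembled plasmid could still carry a point mutation. At roughly one Pfu error per million bases per doubling, 7 kb and 20 doublings give something like 10–15% of molecules with a change, many in harmless backbone positions. That affects the choice of a sequence-perfect clone more than the assembly count.

Finally, the cells must express both resistances and grow. Plastid-style promoters generally work in E. coli, and the usual hour of recovery should limit losses while allowing little division to inflate the count.

I therefore expect the colony count, corrected for the fraction plated, to be a good approximation of the number of correct five-part transformants, probably a slight overestimate. I would digest or junction-PCR 10–20 colonies to measure the correct fraction, expecting most to pass, and sequence the clone I take forward.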